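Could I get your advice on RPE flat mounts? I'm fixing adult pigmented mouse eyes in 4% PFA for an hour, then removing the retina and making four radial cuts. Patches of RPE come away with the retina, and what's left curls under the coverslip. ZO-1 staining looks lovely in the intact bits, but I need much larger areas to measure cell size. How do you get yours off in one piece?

Try removing the retina before the main fixation. An hour in PFA is probably fixing it to the RPE, while four cuts leave too much curvature.

1. Enucleate promptly and trim off all muscle and fat, which stop the cup lying flat.
2. Remove the cornea and lens in PBS, cutting just behind the limbus to free the retina's peripheral attachment. If the eye is too floppy, fix for five minutes first.
3. Leave the cup in calcium- and magnesium-free PBS at room temperature for 15 to 30 minutes to loosen adhesion.
4. Ease the retina away with a gentle stream of buffer and snip it at the optic nerve head. Grip only the scleral rim.
5. Fix the cup in 4% PFA for 30 to 60 minutes and stain as usual, leaving the RPE on the choroid and sclera.
6. Make eight cuts about two thirds of the way to the nerve. Spread it RPE up, wick away the buffer, and coverslip with mountant and a small weight.

Compare fellow eyes with your old and new methods, using pigment on the peeled retina as your damage score. If patches still lift, try a brief hyaluronidase incubation before peeling.

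Measure at matched distances from the nerve, away from cut edges, because cell size varies with eccentricity.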